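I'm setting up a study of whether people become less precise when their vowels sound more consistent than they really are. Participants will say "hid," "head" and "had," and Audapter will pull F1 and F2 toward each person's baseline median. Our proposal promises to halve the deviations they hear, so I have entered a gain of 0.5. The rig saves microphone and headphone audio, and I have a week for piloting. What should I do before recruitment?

Spend the week choosing your gain from the headphone recordings, because 0.5 will probably attenuate too little. Natural deviations are small enough that tracking and filtering errors replace much of what you remove. Even gain 0 may leave about half.

1. Pilot gains 0 and 1, and measure both channels with an independent offline tracker. The logged targets only record requests.
2. Average F1 and F2 over 40–60% of each vowel.
3. Convert each to c = 1200 × log2(F / baseline median), using offline medians for that speaker, vowel and window.
4. Calculate D = sqrt(c1² + c2²) per trial and R = mean heard D / mean produced D per speaker.
5. Confirm that gain 1 gives R near 1, and inspect tracks for errors or constant offsets.
6. Stay near gain 0 unless R falls clearly below 0.5, and measure again after any increase.

Evidence for the residual's size is limited to one implementation, with intermediate gains untested, so let your pilot decide. Report the full sample's R, and specify beforehand that attenuation with R of 1 or more warrants exclusion.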